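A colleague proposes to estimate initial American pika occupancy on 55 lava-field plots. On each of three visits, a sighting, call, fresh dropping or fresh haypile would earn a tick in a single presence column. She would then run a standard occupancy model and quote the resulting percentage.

That single percentage would conceal a large dependence on the model. Separate true and false detection rates for each sign bring it down by about a quarter, although which answer is better remains open.

She should keep separate binary columns for the signs and grade observations as ambiguous or unambiguous. Each sign then gets one detection probability at occupied plots and another at empty plots, the latter fixed at zero for unambiguous evidence such as sightings. Approve the plan once it includes fitting with and without false positives and quoting both percentages.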